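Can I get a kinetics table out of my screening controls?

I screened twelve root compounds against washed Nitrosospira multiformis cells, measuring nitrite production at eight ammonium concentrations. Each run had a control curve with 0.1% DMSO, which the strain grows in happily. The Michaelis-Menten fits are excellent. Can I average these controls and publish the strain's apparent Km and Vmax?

Best answer: Not yet. DMSO at 0.1% can lower both parameters by roughly 10% to a third while growth and fits look normal, and N. multiformis appears more sensitive than Nitrosomonas europaea. Results vary between labs, so check yours.

Split about four independent washed cultures and run saturating curves with and without DMSO. For each parameter, take logs of the paired DMSO/solvent-free ratios, calculate the 95% interval as mean ± t × SD/√n, and exponentiate. Publish the solvent-free values, reusing your controls only if both intervals fall within your tolerance.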